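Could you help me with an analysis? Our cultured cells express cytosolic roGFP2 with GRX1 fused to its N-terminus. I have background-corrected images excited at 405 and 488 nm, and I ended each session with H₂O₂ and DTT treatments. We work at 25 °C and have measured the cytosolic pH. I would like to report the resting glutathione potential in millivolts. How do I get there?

Your ratios arise from a disulfide in the sensor that equilibrates with glutathione, so they locate the potential only relative to that sensor's midpoint. Choosing the midpoint therefore comes first.

1. Use about −290 mV for GRX1-roGFP2. The customary −280 mV describes free roGFP2 and would make your answer about 10 mV too oxidizing. Although catalysis cannot move an equilibrium, attaching a domain can alter the sensor itself.
2. Check this value if you can, because the evidence for the shift is limited. Equilibrate free and fused proteins side by side for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0, taking −323 mV as DTT's standard potential, and fit each midpoint.
3. Convert each 405/488 ratio R into the oxidized fraction, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Your treated cells supply both endpoints and k, the oxidized intensity divided by the reduced intensity at 488 nm.
4. Calculate E = midpoint + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), in mV.

Distrust estimates outside roughly 10–90% oxidation, and report the midpoint and pH you used.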